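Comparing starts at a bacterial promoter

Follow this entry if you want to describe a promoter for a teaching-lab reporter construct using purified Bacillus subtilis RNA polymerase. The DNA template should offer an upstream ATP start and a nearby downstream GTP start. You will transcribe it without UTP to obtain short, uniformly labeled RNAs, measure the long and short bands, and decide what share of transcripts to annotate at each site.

Test the long band with γ-32P GTP before annotating it as upstream. With respiratory syncytial virus polymerase on one naked RNA template, omitting UTP yields some downstream RNA of upstream length. That makes the overlap worth checking here, without establishing it for a bacterial enzyme.

1. Run γ-labeled and body-labeled reactions at identical nucleotide concentrations, since GTP levels can influence start selection. Omit UTP, and skip phosphatase to preserve the 5′ label.

2. Add a lane with all four nucleotides to identify premature stops, and one with inactive enzyme to detect labeling without transcription.

3. Set the exposure from the body-label band ratio, so that downstream RNA in the long band would be visible.

4. Do this whatever mechanism you suspect. In the viral system, still longer products make passage through the first stop the favored explanation, but slippage could also add length. The end label identifies downstream RNA in either case.

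5. Annotate the long band as upstream if the label is convincingly missing. In all other cases, state its apparent share as an upper limit.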